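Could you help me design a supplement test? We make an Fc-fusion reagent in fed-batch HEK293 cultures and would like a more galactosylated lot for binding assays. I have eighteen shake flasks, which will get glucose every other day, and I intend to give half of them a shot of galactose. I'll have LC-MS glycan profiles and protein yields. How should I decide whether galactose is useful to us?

Reserve some flasks for feeding galactose in place of part of the glucose. In antibody-producing CHO cells, a shot on top of full glucose can do very little even though substantial replacement works. Findings vary among laboratories, and the advantage isn't established for HEK293, so let your own flasks settle it.

Set up six conditions in triplicate: glucose only, your shot, three replacement levels, and the highest replacement dose and schedule on top of full glucose. That last condition tells you whether cutting glucose matters. For replacement, make galactose 83.3%, 41.7% or 20.8% of the usual sugar mass at each feed, with glucose supplying the remainder. These are starting levels borrowed from CHO.

Follow residual glucose, viability and osmolality, and move to a smaller share if glucose is exhausted. At harvest, compare galactosylation and yield with the glucose-only flasks.

Stay with the shot if it does the job. Otherwise, make your lot with the smallest share that gives enough galactosylation and protein, and set galactose aside for this process only if no regimen helps.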